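Can having more of a protein tell you less about it? In bacterial sensors, the activator BjaR should turn on a reporter when a chemical inducer arrives. Made in bulk, it drives transcription without inducer, so the off state creeps towards the on state. Weakening its translation restores the contrast.

In liver cancer cells, certain hepatitis B core mutants collect in the nucleus. Supplying abundant viral polymerase tends to retain them in the cytoplasm, like wild type, perhaps through recruitment into packaging complexes. The mechanisms differ, but in both cases oversupply makes distinct states look alike.

**Worked case**

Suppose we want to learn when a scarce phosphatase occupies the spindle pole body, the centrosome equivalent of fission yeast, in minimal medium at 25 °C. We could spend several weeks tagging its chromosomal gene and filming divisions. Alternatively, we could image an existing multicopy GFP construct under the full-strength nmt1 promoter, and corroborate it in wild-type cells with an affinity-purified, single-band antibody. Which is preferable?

The second route asks a protein in surplus to show its normal regulation, which is just what surplus tends to obscure. The plasmid corresponds to the bulk activator, and any stage when the pole should be empty corresponds to the uninduced sensor. We should suspect an exaggerated stay, as occurs at Dictyostelium centrosomes, though it needs testing in this yeast.

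Corroboration by antibody is weaker than it sounds. A structural pole protein of similar mass could cross-react without producing a second band. Both methods might then indicate permanence for unrelated reasons, and their agreement would establish nothing about timing.

Choose the chromosomal tag. A sensor can be tuned to whatever level works best, but here only the natural level answers the question. Fuse mNeonGreen to the gene under its own promoter, verify the locus and normal growth, and film with red tubulin. Remedy a weak signal with tandem fluorophores. If the plasmid does prolong residence, these films should reveal stages with no detectable phosphatase at the pole.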